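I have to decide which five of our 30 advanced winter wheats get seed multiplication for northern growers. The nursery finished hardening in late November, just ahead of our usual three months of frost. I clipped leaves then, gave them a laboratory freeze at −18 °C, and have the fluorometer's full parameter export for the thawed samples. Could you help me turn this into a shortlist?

Hold the shortlist, because November leaves say little about survival. Repeat your assay on uninjured leaves in February, after prolonged frost but before growth resumes. Favor wheats with high reaction-center density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS). Before trusting that order, correlate each with dissipation (DIo/CS) across the 30 entry means. Every coefficient should be negative. Otherwise, suspect incomplete acclimation and clip again later. This check has limited validation, so confirm that your five regrow after whole-plant freezing before you multiply them.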